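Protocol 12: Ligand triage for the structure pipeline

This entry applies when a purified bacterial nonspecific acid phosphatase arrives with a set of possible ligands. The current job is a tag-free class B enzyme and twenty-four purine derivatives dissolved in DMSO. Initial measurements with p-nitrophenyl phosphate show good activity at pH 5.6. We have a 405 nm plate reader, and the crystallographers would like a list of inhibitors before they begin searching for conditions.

1. Prepare two buffers, 50 mM acetate at pH 5.6 and 50 mM Tris at pH 8, each containing 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Acid alone is inadequate because a ligand that stimulates there may inhibit at pH 8.
2. Find a linear interval in each, starting from 15 nM enzyme and 1 mM pNPP. Extend slow reactions instead of abandoning them, since they may reveal the clearest inhibition.
3. Put every derivative through both buffers at 100 µM. This is the essential step, because retesting only acidic hits cannot recover missed inhibitors.
4. Transfer timed 60 µL samples into 100 µL of 3 M NaOH, which makes the colour comparable, and read them.
5. Subtract enzyme-free blanks and divide by the DMSO rate at the same pH, so that slower turnover is not mistaken for inhibition.
6. List compounds that reproducibly inhibit in either buffer, together with that pH. Averaging could conceal them.
7. Verify hits with substrate and inhibitor series and a second buffer. Evidence for reversal is slight, and buffer effects can mimic it.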